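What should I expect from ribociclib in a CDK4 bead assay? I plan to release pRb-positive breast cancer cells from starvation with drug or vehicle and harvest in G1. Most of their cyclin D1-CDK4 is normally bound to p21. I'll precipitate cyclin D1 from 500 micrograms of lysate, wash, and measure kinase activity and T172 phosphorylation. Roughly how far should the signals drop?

Best answer: You are sampling an enzyme through one of its partners, after a treatment that might change the company it keeps. In that arrangement, the makeup of the untreated complexes is a poor guide to what you will recover. Washing also removes a reversible inhibitor, so enzyme that was blocked in the cell can work again.

Your beads will gather p21-bound and p21-free CDK4 together, probably with little ribociclib remaining. The signals might not drop at all, and you could mistake a sensitive line for an unresponsive one.

The specific warning comes from palbociclib in p21-rich colon carcinoma cells. There, cellular pRb phosphorylation falls, yet cyclin D1 pull-downs retain T172 phosphorylation and activity. The decrease shows in p21 pull-downs, probably because active kinase ends up p21-free. The evidence is qualitative, and for your drug and line this is only a suspicion.

To settle it, first titrate ribociclib against phospho-pRb over total pRb in whole lysates. At an effective dose, divide each lysate among cyclin D1, cyclin D3 and p21 precipitations. Measure activity and the phosphorylated fraction of CDK4 in each, recording recovery too. If the pattern carries over, only the p21 samples should decline, and neither kind of pull-down can substitute for the other.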